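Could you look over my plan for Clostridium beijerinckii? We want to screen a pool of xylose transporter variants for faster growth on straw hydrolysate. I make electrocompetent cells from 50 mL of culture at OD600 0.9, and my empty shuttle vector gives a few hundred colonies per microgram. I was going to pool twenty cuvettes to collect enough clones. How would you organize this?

Try younger cells before multiplying cuvettes, since twenty pulses buy only twentyfold. In the related C. acetobutylicum, a protocol built around early harvest can improve yield by orders of magnitude. Grow 250 mL, collect it at OD600 0.2–0.25, give it two cold anaerobic washes and concentrate it 200-fold. If the pellet seems small, use more medium next time instead of waiting. Success varies between laboratories and may not carry over to your species, so test harvests at 0.2, 0.5 and 0.9, matching final cell concentration and recovery time.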